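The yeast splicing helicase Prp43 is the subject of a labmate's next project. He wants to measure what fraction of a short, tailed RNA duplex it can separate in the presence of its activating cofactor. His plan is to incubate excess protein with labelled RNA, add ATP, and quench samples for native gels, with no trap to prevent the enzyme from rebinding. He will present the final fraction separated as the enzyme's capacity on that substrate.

Add a parallel reaction in which the protein is preincubated with ATP and the RNA goes in last. A plateau from one mixing order need not represent an enzyme's capacity. The yeast DNA helicase Hrq1, even as a purified monomer, unwinds about twice as much short forked DNA when it meets ATP before its substrate. Prp43 is a different enzyme working on RNA, and it may or may not share that behaviour. Finding out costs one more time course.

The revised plan should run as follows.

1. Make one mixture of Prp43, cofactor and magnesium-containing buffer, and split it. Keep the conditions that suit Prp43. For reference, the Hrq1 reaction uses 5 min of preincubation at 37 °C and ends up at 100 nM enzyme, 2 mM ATP, 10 mM MgCl2 and 2 nM substrate.

2. Give one half ATP and the other half RNA. Hold them for an equal time at the same temperature, since unequal warming would confound the comparison. Keep this period brief, because the enzyme can consume ATP while it waits.

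3. Start the first half with RNA and the second with ATP, so that their final compositions are identical.

4. Quench samples at matching times until both curves are level, and carry a protein-free sample through as background.

5. For each lane, divide the free-strand signal by the sum of free strand and duplex. Repeat the pair to see whether any gap exceeds ordinary scatter. Compare the final heights, bearing in mind that the RNA-started curve includes substrate binding and is no substitute for a preloaded single-turnover measurement.

If starting with RNA brings no improvement, he should keep his original order and investigate any low plateau by testing for strand reannealing, inactive protein and ATP depletion. If it gives a higher plateau, he should measure his yields that way and name the order in every figure legend.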